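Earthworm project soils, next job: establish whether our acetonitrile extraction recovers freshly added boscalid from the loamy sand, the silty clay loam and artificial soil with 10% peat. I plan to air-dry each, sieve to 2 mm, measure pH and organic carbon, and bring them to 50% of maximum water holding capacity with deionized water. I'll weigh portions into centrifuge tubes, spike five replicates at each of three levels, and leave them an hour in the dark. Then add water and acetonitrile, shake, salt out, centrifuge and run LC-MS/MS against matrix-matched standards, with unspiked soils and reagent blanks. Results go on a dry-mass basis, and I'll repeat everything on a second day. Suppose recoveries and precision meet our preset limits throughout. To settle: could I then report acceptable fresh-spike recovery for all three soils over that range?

An hour is a short contact time, so I first compare it with what boscalid does in soil. Degradation typically takes months or longer, and the compound is barely volatile, so losses before extraction should be negligible. Initial sorption begins within minutes to hours, whereas diffusion into less accessible organic matter continues for weeks. The test could therefore overstate recovery of aged residues, but the proposed claim concerns only fresh spikes.

Could the peat hold back too much, or the solvent run out of capacity? Assuming roughly ten grams of soil and ten milliliters of acetonitrile, even 100 mg/kg would give only about 0.1 mg/mL, far below boscalid's solubility in that solvent. The artificial soil would contain about a gram of peat, which sorbs strongly from water but much less so from acetonitrile. In any case, serious retention would appear as low recovery, and each soil is tested separately at each level.

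The soils will also carry different amounts of water, perhaps one to three milliliters per portion as a rough estimate. That could shift the salting out and the volume of the upper layer. However, the added water narrows the relative differences, and boscalid strongly favors the organic phase. Reporting on a dry-mass basis keeps the concentrations comparable.

Finally, I consider whether good numbers could arise for the wrong reason. Ion enhancement could mask extraction losses, but matrix-matched standards compensate for that without correcting away the losses themselves. Background boscalid could inflate the lowest level, but the unspiked soils and reagent blanks would reveal it. Detector saturation would show as a flattening calibration at the top level. Thirty spiked portions per soil over two days give these problems a fair chance to appear.

I would go ahead as planned. If the preset limits are met, I am confident you can report acceptable fresh-spike recovery for all three soils over the tested range, with little risk of misleading anyone.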